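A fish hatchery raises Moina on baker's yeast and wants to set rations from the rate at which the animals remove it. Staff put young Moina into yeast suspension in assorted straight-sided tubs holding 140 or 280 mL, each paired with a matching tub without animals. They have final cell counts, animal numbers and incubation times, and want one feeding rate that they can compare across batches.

Suppose N animals each clear F millilitres per hour from volume V, while yeast otherwise changes at net rate k. Its density follows dC/dt = (k − NF/V)C. After time t, the control holds Cc = C₀exp(kt), and the grazed tub holds Cg = Cc × exp(−NFt/V). Hence F = V × ln(Cc/Cg)/(Nt).

Because V appears explicitly, pooling all tubs looks safe. Yet the control cancels only k, and F itself depends on shape. As depth h rises relative to diameter D, Moina rest more and swim more slowly, probably meeting less food. Deepening therefore lowers F, while widening generally raises it, even with ample oxygen.

Comparisons thus need a common r = h/D. Substituting h = rD into V = πD²h/4 gives D = (4V/(πr))^(1/3). For r = 0.4, use diameters of 7.6 cm for 140 mL and 9.6 cm for 280 mL, keeping animal size, stocking density, food and mixing equal.

This scaling is an inference, and the evidence concerns algae in small vessels. Check it with yeast by running both volumes at two ratios, and measure production tanks separately.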